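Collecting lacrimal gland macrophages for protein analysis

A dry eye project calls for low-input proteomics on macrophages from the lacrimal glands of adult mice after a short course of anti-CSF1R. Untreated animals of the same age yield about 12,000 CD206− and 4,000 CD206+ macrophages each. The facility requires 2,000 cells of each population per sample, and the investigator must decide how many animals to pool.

Give each population its own estimate. A total macrophage count mainly tracks the commonest cells, and a developmental need for CSF1R does not establish how mature cells respond to a few days of blockade. In the submandibular gland, CD11c+CD206− cells are strongly depleted, whereas CD206+ outcomes range between laboratories from relative sparing to marked loss. The cause is untested, and neither outcome can be presumed for lacrimal tissue.

Begin with a planning retention of 0.05–0.2 for both populations, and calculate:

Mice per sample = required cells × safety factor ÷ (untreated yield × retention).

Round up and use the larger result. With a retention of 0.1 and a safety factor of 1.5, the CD206− cells require three mice and the CD206+ cells require eight.

Treat eight as provisional until a few antibody-treated and isotype-treated animals have supplied absolute counts per gland. Their ratio gives each retention and may change which population is limiting. Percentages will not serve, since a spared population gains share without growing. Finally, stain sections for IBA1 and CD206 to distinguish loss from poor extraction.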